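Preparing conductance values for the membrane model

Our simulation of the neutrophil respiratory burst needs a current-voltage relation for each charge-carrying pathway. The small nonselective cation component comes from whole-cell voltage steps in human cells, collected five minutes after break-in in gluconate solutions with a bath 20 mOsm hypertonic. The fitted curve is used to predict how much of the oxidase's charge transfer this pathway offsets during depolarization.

1. Fit only records made with an anion channel blocker, normally 100 µM NPPB throughout, or by amphotericin perforation. Five minutes of dialysis activates LRRC8A current without any swelling, and gluconate carries some of it. The model would assign that charge to cations precisely where the cell is depolarized.
2. Repeat unprotected recordings unless the contamination proves negligible beside the signal. Linear leak subtraction cannot remove a rectifying current. Loss of inward current in NMDG is no defense either, because it does not identify the outward carrier.
3. Establish in perforated cells whether the blocker alters the cation current, since that would also bias the parameters. Watch for spontaneous oxidase activation in these cells.
4. Inspect traces from break-in onward. Be wary of a growing outward component that appears instantly, has no tails and sags above about +90 mV. A missing sag does not clear a record.
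5. Before exporting values, require a gluconate-to-chloride bath exchange at constant free divalents, corrected for junction potentials. If outward current increases, improve the block and record again.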